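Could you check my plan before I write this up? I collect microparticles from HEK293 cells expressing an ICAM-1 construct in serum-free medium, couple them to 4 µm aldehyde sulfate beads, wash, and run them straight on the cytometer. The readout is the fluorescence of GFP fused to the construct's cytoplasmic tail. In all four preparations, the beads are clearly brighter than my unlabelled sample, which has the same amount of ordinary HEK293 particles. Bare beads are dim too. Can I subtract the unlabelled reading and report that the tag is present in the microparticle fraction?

Yes, your comparison suits this measurement.

A shift on microparticle-coated beads needs more scrutiny when it comes from antibody staining. Antibodies can stick to particles that lack their target, giving fluorescence above both isotype and particle-free controls, and they may also bind the latex. In that situation you would test the same antibody on identically processed antigen-negative particles and on blocked, empty beads.

Your signal comes from GFP made by the cells, and no antibody enters the sample. Antibody sticking therefore cannot explain it. The relevant background is the natural fluorescence of beads and particles, which your unlabelled sample already measures. Go ahead as follows.

1. Confirm from your records that tagged and unlabelled samples had the same particle protein input, bead number and detector settings.

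2. Gate single beads by forward and side scatter, because clumps are brighter simply through their size. Apply the same gate to every tube.

3. Record the median GFP fluorescence for each sample.

4. Subtract the unlabelled median acquired in the same session from each tagged median. Do not subtract bare beads as well, since their contribution is already included in the unlabelled reading.

5. Report the four differences with their mean and spread, treating each independent preparation as one replicate. Show a representative histogram overlay alongside them.

6. Provided the shift consistently exceeds the variation in your unlabelled readings, state that the GFP tag was detected in the microparticle fraction.

Keep the wording you proposed. Each bead collects many particles, so the result describes the preparation as a whole and does not give the percentage of vesicles carrying the tag. It also says nothing about which way the protein faces in the membrane. Your claim needs neither of those details, and you can write it up from the data you have.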